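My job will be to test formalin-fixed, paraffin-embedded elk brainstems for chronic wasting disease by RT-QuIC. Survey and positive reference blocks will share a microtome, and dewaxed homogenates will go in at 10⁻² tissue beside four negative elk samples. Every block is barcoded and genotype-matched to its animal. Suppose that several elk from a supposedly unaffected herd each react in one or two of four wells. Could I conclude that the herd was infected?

Mislabelled archive blocks would be most people's first thought, but the genotype matching answers that.

I am less comfortable with treating scattered signals, at a very heavy sample load, as evidence of something rare. Test enough specimens and even an infrequent background event will turn up several times, while a few controls may all stay blank by luck.

My four negatives could therefore be flat and the survey reactions still false. Concentrated dewaxed brain is more liable to spurious signal than to inhibition, though laboratories differ and the reason is unknown. Fixed deer brainstem occasionally reacts spontaneously, so I should suspect the same of elk. The reference blocks could also leave prions on the blade. I might declare a healthy herd infected on this result.

To make it interpretable, I'd deface every block with an unused blade and change blades again for the sample, recutting suspects the same way. Merely rerunning them won't do: a random reaction may disappear, but transferred prions can show up again even in fresh homogenate.

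With carry-over excluded, I'd compare dozens of matched negative elk with strong and weak positives from 10⁻² to 10⁻⁸, and call the survey at the single dilution that distinguishes them best. I'd begin at 10⁻⁴ tissue (a 10% homogenate diluted 1:1,000), remembering that this is a human figure and early infections may need more tissue. Reactions confined to 10⁻² or 10⁻³ would go for immunohistochemistry before I claimed anything about the herd.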